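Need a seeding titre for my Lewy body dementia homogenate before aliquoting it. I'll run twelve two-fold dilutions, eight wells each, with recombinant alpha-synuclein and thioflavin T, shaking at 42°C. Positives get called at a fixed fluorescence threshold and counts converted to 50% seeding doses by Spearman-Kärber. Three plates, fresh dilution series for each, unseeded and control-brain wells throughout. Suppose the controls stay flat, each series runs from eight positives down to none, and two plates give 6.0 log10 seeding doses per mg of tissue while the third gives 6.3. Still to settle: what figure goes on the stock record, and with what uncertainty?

Endpoint titration was developed for infectious agents, and it assumes that the active units disperse evenly, dilute in proportion and give responses spanning all positive to all negative. Your seeds are sticky aggregates in tissue debris, so clumping or fragmentation could make the titre depend on handling. However, a serious dispersal problem should show up as erratic series or widely separated plates. Three fresh series that cover the full transition and agree within two-fold argue against that, although the result still describes seeding activity in this preparation rather than a count of fibrils.

I also considered whether Spearman-Kärber is too coarse, since different well patterns can give identical answers. With two-fold steps and eight wells, one extra positive moves the estimate by 0.301/8, or about 0.04 log10. Random allocation of seeds to wells alone gives a standard error of roughly 0.1 log10 per plate, so the steps would need to be several times larger to limit your precision. The two matching values are unremarkable, and the 0.3 gap to the third is compatible with ordinary sampling and pipetting variation. There is no reason to discard that plate.

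Average all three on the log scale and record 6.1 log10 SD50 per mg of tissue, or about 1.3 × 10^6 SD50/mg, with a standard deviation of 0.17 and a standard error of 0.10 log10 (three independent dilution series). The 95% confidence interval, using t with two degrees of freedom, is about 5.7 to 6.5, or roughly 2.7-fold either way. Include the individual values, substrate batch, threshold and cutoff time, since the titre applies to those assay conditions, and keep the homogenate well mixed while you aliquot it.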